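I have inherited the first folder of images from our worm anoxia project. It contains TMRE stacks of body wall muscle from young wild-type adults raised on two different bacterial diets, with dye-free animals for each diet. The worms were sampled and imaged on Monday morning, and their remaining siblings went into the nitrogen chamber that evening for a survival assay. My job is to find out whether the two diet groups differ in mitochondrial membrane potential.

The standard measurement is average TMRE brightness within mitochondria, and its weakness is that it credits every stained structure to potential. Following severe oxygen deprivation, those structures include protein aggregates, which show up as puncta and can make a depolarized cell look healthy. In that case I would mask them out and tally them on their own.

These pictures were taken in the morning, though, and the chamber run began in the evening. None of the imaged animals had been deprived of oxygen, so hypoxic aggregates cannot be contributing. The standard measurement applies.

I will subtract each diet's dye-free background, draw masks loose enough to hold faint mitochondria, and take the mean across the entire mask in sharply focused slices. Each worm will give one number, scaled to the reference diet from the same session. I will look over the overlays as I always do, and ask for an FCCP control to confirm that the signal depends on potential. This folder needs no puncta exclusion.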